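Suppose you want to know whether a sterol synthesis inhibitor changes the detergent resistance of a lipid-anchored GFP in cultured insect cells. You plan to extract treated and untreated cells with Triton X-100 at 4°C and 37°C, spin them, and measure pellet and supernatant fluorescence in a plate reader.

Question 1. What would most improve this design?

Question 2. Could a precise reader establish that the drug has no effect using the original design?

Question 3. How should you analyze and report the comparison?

Answer 1. Add an extraction at 20°C, with buffer already at that temperature. Treat this as a first guess for insect cells. Go cooler if the reporter dissolves in both groups, or warmer if it dissolves in neither, and then fix the temperature.

Answer 2. No. If both groups pellet in the cold and dissolve in the warm, no detector can tell where between those temperatures each gave way. Acylated reporters in wild-type and LpBBS2 mutant Lotmaria passim match at both extremes, yet at 20°C they mostly pellet in wild type and dissolve in the mutant. My own view is that the mutant's reporters associate more weakly with rafts, but the assay itself measures only solubility.

Answer 3. Bring both fractions to the same volume in the same buffer, subtract blanks, and divide pellet fluorescence by soluble fluorescence. Confirm that cytosolic GFP stays soluble in both groups throughout. Compare ratios at the middle temperature across independent cultures, and report a reproducible shift as altered detergent resistance.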